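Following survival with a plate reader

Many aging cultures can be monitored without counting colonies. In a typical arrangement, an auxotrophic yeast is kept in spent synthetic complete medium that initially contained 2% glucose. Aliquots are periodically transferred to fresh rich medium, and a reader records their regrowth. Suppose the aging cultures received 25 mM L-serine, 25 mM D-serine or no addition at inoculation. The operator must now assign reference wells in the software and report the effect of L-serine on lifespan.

Regrowth curves shift later as a culture ages because fewer living cells need more doublings to reach a given density. For a delay Δt relative to the first sampling day and a doubling time T, the surviving fraction is approximately 2^(−Δt/T). Anything that preserves viability reduces the delay, including a compound entered in the software as a negative control.

D-serine is likely to do so here. Although ineffective at 5 mM, it gives an intermediate lifespan at 10–30 mM. Normalizing to its wells would erase its own effect and shrink the apparent effect of L-serine. Proceed as follows.

1. Assign unsupplemented cultures as the reference, and extend the layout to matched doses of both isomers spanning 5–30 mM.

2. Calculate mean lifespans and confidence intervals from independent aging cultures. At every dose, subtract untreated from L for the overall gain, untreated from D for the control's effect, and D from L for the stereospecific gain.

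3. On a separate plate, test whether D-serine supports a serine biosynthesis mutant in dropout medium. Expect flat growth curves even at doses that prolong life. These show only that it cannot substitute for the nutrient.

4. Assay spent medium for both pH and acetic acid. At 10 mM, L-serine lessens acidification without reducing acetic acid, whereas D-serine aids survival without moving pH.

5. Age pathway mutants at a dose where L alone is active, then at higher ones. The low-dose benefit needs SHM1, SHM2, MTD1 and FSF1, but the need for FSF1 fades as the dose rises. Give every mutant its own untreated wells and a glucose restriction control.

The basis of the D-serine effect is unknown, and its dose range rests on one strain in one medium. Include osmolarity-matched cultures, and repeat the series after changing strain or medium, adding buffer or moving cells to water.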